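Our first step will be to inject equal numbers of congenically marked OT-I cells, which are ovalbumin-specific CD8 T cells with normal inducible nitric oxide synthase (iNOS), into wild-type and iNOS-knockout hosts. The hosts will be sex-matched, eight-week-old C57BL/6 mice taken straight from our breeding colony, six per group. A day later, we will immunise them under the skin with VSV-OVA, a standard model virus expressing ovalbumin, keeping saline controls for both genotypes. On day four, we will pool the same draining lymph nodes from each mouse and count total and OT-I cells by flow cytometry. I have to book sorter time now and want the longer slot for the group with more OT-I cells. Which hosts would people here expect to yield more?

Activated CD8 T cells release interferon gamma, which helps induce iNOS in lymph node stromal cells and some myeloid cells. The resulting nitric oxide diffuses into nearby T cells and restrains their proliferation. Your knockout hosts lack that brake, and because OT-I cells divide several times by day four, a modest change compounds. Just half an extra division on average would give about 40 percent more cells.

Could the donor cells' own iNOS erase the difference? They are the same in both groups and start as a tiny fraction of the node, so they are unlikely to replace the output of the surrounding host cells. Nitric oxide can also restrict VSV, which might leave the knockouts with more antigen. However, early control of this virus depends mainly on type I interferon, which they retain, and four days is too short for exhaustion to be a serious concern. A little extra antigen would tend to push the yield in the same direction.

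A higher count might also reflect bigger resting nodes or better survival of the transferred cells, but your saline groups would show that, and matching for age, sex and background makes a large difference unlikely. Cells leaving the nodes could conceal greater expansion, since effectors are beginning to exit around day four. Many should still be there, though, and there is no strong reason to expect enough extra departure in the knockouts to reverse the order. Pooling the same nodes and counting absolute numbers keeps the comparison fair.

I would expect the iNOS-knockout hosts to yield more OT-I cells. I am reasonably confident of the direction, though less so of the size, and individual mice may overlap with six per group. Go ahead as planned and book the longer slot for the knockouts.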